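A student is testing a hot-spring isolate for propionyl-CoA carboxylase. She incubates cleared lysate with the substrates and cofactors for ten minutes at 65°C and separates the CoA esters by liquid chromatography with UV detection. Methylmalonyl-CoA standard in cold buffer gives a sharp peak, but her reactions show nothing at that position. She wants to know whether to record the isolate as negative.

**1. Her standard never met hot lysate. Why does that matter?**

It shows only that the instrument detects intact thioester. In lysate at 65°C, methylmalonyl-CoA may hydrolyze almost as soon as it forms, releasing an acid invisible at 260 nm. No downstream metabolism is needed, and she cannot yet call the isolate negative.

**2. What should she measure first?**

She should measure methylmalonate itself. She repeats the reaction with 40 mM NaH¹³CO₃, stops samples at 0, 5 and 10 minutes, and dries them under nitrogen without hot acid. After silylation in 1:1 MTBSTFA and dry acetonitrile (70°C, 30 minutes), she runs GC-MS, locating methylmalonate and its isomer succinate with standards. Incorporated label equals the m/z 290 area minus roughly 0.24 times the 289 area, with the exact factor taken from unlabeled standard. It should grow over time and require ATP and propionyl-CoA.

**3. How can she tell how much her original assay misses?**

She spikes authentic thioester into lysate at 65°C and fits the loss constant k. With steady production, the visible fraction is (1 − exp(−kt))/(kt). A half-life of one minute would hide about six-sevenths of her product.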